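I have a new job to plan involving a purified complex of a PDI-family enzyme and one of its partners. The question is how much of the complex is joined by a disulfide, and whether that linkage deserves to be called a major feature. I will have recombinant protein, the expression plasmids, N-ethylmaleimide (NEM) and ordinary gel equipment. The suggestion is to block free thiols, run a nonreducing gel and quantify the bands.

The gel will show me what is still linked after preparation, whereas the question concerns the folded complex. Human Ero1–PDI makes me wary of equating them. It purifies at about 1:1 but runs only some 15% linked after NEM, and that becomes some 90% with alanine at Cys400, the resolving cysteine of PDI's a′ site. The favored explanation is that the bond is lost as SDS unfolds the protein, though the mutant could be capturing a passing intermediate. I don't yet know whether my pair does anything similar.

So I'll start with equal amounts in two lanes, one reduced for the partner ratio and one NEM-treated but unreduced for linkage. If the linked band accounts for the associated protein, I can stay with the suggested method.

If it falls well short, I can't just declare the rest bonded, because co-purification doesn't show that. I also wouldn't start by increasing the NEM or the incubation, which is said to make no difference with Ero1. I'll change each resolving cysteine to alanine in its own construct. Should the partner be an Ero1, I'll co-express ERp57 as insurance against misfolding.

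Then wild type and mutants go through together: 20 mM NEM, 10 minutes at room temperature, nonreducing SDS buffer, and 5 minutes at 95°C. I must look at position before intensity, and use the mutant whose linked species runs level with wild type. PDI C56A with Ero1α shows why, as it makes a faster band that is non-native. A big increase at the right position would implicate the cysteine I removed, without telling me how much wild-type complex is bonded.

If the cloning proves impossible, my first experiment will be to quench in acid and alkylate in denaturant, next to the normal preparation. That is only a reasonable thing to attempt, with no promise of better recovery.

My write-up will give wild-type linkage as "no less than" the gel value, with the ratio and any mutant value on their own lines. If a large gap remains, I will not describe the linkage as minor.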